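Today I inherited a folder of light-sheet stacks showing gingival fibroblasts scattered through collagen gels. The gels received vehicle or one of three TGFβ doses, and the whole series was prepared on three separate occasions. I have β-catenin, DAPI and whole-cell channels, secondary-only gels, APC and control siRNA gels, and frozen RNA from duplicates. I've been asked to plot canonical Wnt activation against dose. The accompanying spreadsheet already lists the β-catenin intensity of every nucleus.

Nuclear intensity reflects how much β-catenin a cell contains as well as where it sits. TGFβ can raise the overall amount in fibroblasts without driving Wnt transcription, so this spreadsheet could give me a convincing curve of mere accumulation. Staining for "active" β-catenin wouldn't rescue me, as that pool can grow too.

I therefore need cytoplasmic volumes, which I'll get by removing each DAPI volume from its cell. After subtracting each compartment's secondary-only background, I'll divide mean nuclear signal by mean cytoplasmic signal in every cell. I'll summarise by preparation, compare each dose with its own vehicle, and graph both intensities beside the ratio. If cell shape changes, I'll also try a perinuclear shell.

The APC gels should show me what real enrichment looks like. If TGFβ gives brighter nuclei but a flat or gently declining ratio, I won't label it activation.

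I can't assume the outcome, since the evidence is narrow and other groups get differing answers. I'll check that serum was matched, then run AXIN2 on the frozen RNA.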